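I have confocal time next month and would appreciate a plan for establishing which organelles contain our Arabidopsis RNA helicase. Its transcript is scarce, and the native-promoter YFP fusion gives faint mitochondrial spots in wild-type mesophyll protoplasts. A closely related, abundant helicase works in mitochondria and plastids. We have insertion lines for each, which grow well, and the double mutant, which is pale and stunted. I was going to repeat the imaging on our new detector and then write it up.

The most useful change is to image your fusion in plants lacking the abundant helicase. While a redundant paralog is present, a scarce protein can go undetected in one compartment even with greater sensitivity. Your double mutant and the paralog's distribution make plastids worth testing.

1. Verify that the paralog's insertion line is a homozygous knockout. Use this healthy single mutant, since the double's poor condition would complicate interpretation.
2. Prepare knockout and wild-type protoplasts together, and transfect both with the native-promoter fusion. Give this pair priority, because it can reveal another pool without a promoter change.
3. Transfect additional wild-type cells with a UBIQUITIN10-driven fusion to ask whether abundance limits detection.
4. Include the tagged paralog as a positive control for plastids. Set background thresholds for each genotype from cells given only your mitochondrial dye, which will also reveal chlorophyll bleed-through.
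5. Image about 24 hours later, with the same settings for both genotypes. Expose for faint plastid signal even if mitochondria saturate. Assess overlap with chlorophyll in single optical sections, because projections can superimpose separate organelles.
6. Repeat with independent preparations, recording the fraction of plastid-positive cells in each.
7. Measure your helicase's transcript in both genotypes to check for compensatory induction.

Plastid signal in the knockout and with the strong promoter supports dual targeting. If only the strong promoter produces it, mistargeting remains possible. Seek independent support from wild-type plastid proteomics or complementation with a plastid-restricted version. Dark plastids in stable native-promoter lines would not exclude the location.

Report the genotype and promoter behind each location, since the mutant cannot tell you how much resides there normally. The evidence for this approach is qualitative and limited to one paralog pair, so check any positive result with a second knockout allele or by restoring the paralog. Avoid claiming competition for import, as the mechanism is unknown.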